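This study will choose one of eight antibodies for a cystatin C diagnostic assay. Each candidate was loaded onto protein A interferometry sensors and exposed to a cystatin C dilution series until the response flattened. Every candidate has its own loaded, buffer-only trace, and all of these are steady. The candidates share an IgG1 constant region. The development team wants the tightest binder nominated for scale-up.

Nomination will wait until the plateaus are validated. Antigen binding can accelerate an antibody's departure from protein A, flattening its curve prematurely and potentially reordering the candidates. Steady buffer traces cannot reveal this, and a shared constant region does not guarantee shared behavior.

We will follow every candidate at the top antigen concentration for up to two hours, alongside buffer and unrelated-protein controls. Any antigen-specific excess decline in the raw signal will disqualify that capture measurement. Affected candidates and all finalists will be measured after covalent coupling, and those affinities will decide the nomination.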